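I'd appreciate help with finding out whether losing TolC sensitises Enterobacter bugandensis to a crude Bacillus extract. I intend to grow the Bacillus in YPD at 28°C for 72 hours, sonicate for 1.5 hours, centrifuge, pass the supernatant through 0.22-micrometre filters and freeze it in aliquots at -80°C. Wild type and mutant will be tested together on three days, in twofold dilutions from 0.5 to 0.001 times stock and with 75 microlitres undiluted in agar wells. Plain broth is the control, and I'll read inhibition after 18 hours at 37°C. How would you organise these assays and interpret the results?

The crude extract's potency could vary between preparations, since its active ingredients are unquantified. That would distort the comparison if the strains received different material, but you are testing them together from frozen aliquots. A stronger or weaker batch should shift both endpoints together and leave their ratio much the same. Use one pooled batch, thaw a fresh aliquot each day, and keep it cool during the long sonication.

Spent medium also changes nutrients and possibly pH, especially at 0.5 times stock. To mimic sensitisation, this would have to stop the mutant growing while sparing the wild type. That is conceivable with a markedly acidic extract, but unlikely after a few dilutions in fresh broth. Checking the pH and including uninoculated YPD at matching proportions is enough.

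Your design should therefore answer the question. Run the ten dilutions for both strains on the same plate in Mueller-Hinton broth, at about 5 × 10^5 CFU/mL, counting the inoculum volume in the final dilution. Include growth controls for each strain and uninoculated extract blanks. Record the MIC as the lowest fraction of stock preventing visible growth at 18 hours, then calculate the wild-type to mutant ratio for each day. For the 75 microlitre wells, match agar depth and lawn density, and treat zone diameters as supporting evidence, since they also depend on diffusion.

A consistent MIC drop of fourfold or more, with good mutant growth in the controls, shows sensitisation, whereas twofold is within ordinary assay variation. If only the mutant is inhibited, report the wild-type MIC as above 0.5 and the ratio as a bound. If neither is inhibited, the test is uninformative at that extract strength. I would expect the mutant to be more sensitive if the extract is active, consistent with lost efflux, and complementation would tie that to TolC.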